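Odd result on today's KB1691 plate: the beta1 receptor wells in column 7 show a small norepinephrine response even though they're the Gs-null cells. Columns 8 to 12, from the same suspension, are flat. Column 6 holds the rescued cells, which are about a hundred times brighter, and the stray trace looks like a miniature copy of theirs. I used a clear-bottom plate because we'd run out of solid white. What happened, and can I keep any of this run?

This is almost certainly light from column 6 leaking through the clear bottom, and most of the run should be usable. With a hundredfold brightness difference, just 1% crosstalk doubles the neighboring well's reading and gives it a miniature copy of the bright trace. The flat response in columns 8 to 12 argues against residual signaling in the null cells.

The less likely alternative is carryover of a few rescued cells during plating. To tell them apart:

1. Check the existing raw counts. Subtract the average null trace in columns 9 to 12 from each column 7 well, then divide by its column 6 neighbor at each time point. A similar small fraction across rows supports crosstalk, while erratic fractions suggest carryover. Any empty wells beside bright ones should show the same ghost.
2. If the plate still glows, remove the contents of column 6, rinse those wells and reread. Optical leakage disappears immediately, whereas signal from stray cells remains. Add fresh substrate beforehand if needed, and take a reading before emptying.
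3. If the plate is gone, put rescued cells beside buffer-only wells in another clear-bottom plate and stimulate them. Any response in the buffer wells is optical.

Keep columns 8 to 12 as your null data, and keep the rescued wells, for which light from dim neighbors is negligible. Exclude all of column 7 and record why. I wouldn't correct it by subtraction, since you have five clean columns. Check any other dim wells bordering bright ones, especially column 5. If column 7 held a unique dose or control, that condition needs repeating.

Next time, use solid white plates and leave an empty column between rescued and null cells, plating the nulls first with fresh tips. Until the plates arrive, leave two empty columns and read from the top with opaque backing tape underneath. Tape helps, but light can still travel sideways through the clear base, so the spacing matters more.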